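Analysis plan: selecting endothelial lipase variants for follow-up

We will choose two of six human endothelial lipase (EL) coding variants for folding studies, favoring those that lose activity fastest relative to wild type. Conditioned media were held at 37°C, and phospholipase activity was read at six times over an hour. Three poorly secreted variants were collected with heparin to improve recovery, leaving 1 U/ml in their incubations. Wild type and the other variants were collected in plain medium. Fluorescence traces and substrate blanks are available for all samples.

Variants will be compared only with wild type at the same heparin concentration. At 1 U/ml and 37°C, heparin can shorten the half-life of soluble EL by roughly 40%, so a normal variant collected in it could be selected as unstable. Scaling to starting activity corrects for yield but leaves this faster decay in place.

1. Before ranking, we will repeat the time courses with all seven proteins adjusted to 1 U/ml, counting carryover. Heparin-free wild type will run alongside, because evidence for the effect is limited and its size in our medium is unknown.
2. We will take blank-subtracted linear slopes as activities and omit those near background.
3. We will regress ln(activity) on incubation time and calculate half-life as ln(2)/k, where k is the negative of the slope. For curved plots, we will interpolate the time to 50% activity.
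4. We will divide each half-life by that of heparin-matched wild type from the same run.

Variants may respond differently to heparin, so the two lowest ratios will be confirmed in heparin-free harvests where yield permits.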